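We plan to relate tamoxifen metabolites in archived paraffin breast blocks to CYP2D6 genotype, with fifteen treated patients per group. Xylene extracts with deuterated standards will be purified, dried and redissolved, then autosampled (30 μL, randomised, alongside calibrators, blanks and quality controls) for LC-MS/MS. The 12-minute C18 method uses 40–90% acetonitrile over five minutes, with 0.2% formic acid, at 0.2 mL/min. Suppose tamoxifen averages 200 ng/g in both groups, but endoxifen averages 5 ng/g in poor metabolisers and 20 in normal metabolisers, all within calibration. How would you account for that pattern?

Equal tamoxifen suggests similar exposure and tissue preservation, so I'd look at how endoxifen is made. Could carryover of these sticky compounds contribute? Even a generous 1% from a 20 ng/g sample adds just 0.2 ng/g to the next, against a gap of 15. Lingering tamoxifen has a different mass, randomisation spreads any carryover across both groups, and your blanks would reveal it. That can't create a fourfold difference.

Tamoxifen is cleared mainly by CYP3A demethylation, so its level depends little on CYP2D6. Hydroxylating the resulting N-desmethyltamoxifen to endoxifen depends heavily on it. Your poor metabolisers simply make less endoxifen, with other enzymes supplying the remaining 5 ng/g.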